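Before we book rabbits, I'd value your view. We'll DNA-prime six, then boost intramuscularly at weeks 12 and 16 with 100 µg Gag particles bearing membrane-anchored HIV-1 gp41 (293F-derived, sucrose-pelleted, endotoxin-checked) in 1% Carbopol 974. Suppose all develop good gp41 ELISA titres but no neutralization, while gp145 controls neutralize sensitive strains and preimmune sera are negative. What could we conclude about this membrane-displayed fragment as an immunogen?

You could conclude that the fragment, in this format and regimen, is immunogenic but doesn't elicit detectable neutralizing antibodies. The negative preimmune sera show that the binding response was induced, and the gp145 group shows that your rabbits and assay can deliver a positive.

I did wonder whether the Carbopol might damage the particles, so that you never really tested membrane display. Polyacrylic acid can disturb bilayers, but mainly under acidic conditions. Neutralized as usual for injection, it's a charged gel with little tendency to enter membranes, and your DNA prime would present the anchored fragment without it anyway. So I wouldn't blame the adjuvant.

Binding without neutralization is also quite ordinary for gp41. Its most readily recognized surfaces are largely hidden on functional spikes, while antibodies that neutralize through the membrane-proximal region generally need unusual features and extensive maturation. Six out of six makes a convincing negative for this construct, though it doesn't rule out other gp41 designs. Peptide mapping of the sera would tell you where the response went.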